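Things that migrate together tend to be recorded as whichever one we were looking for. Today's reading gave me two examples.

An antibody against the KPI domain of amyloid precursor protein recognises both secreted and full-length forms. They barely separate on blots of brain extract, so someone studying secretion can unwittingly include protein that was never released.

On native gels, the enzyme SOD1 fused to EGFP overlaps the SOD1 belonging to its mouse host cells. Their activities are summed, which probably flatters the feeblest variants most.

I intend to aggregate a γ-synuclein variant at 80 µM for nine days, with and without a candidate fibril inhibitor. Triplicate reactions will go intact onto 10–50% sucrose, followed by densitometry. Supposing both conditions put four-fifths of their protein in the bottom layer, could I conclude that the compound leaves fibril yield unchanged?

I too would be inferring identity from location, where an unexpected species can make up for a shortage of the expected one. Dense oligomers could pad my fibril figure as full-length precursor pads secretion, or host enzyme pads activity. If the compound diverted fibrils into such oligomers, I'd wrongly dismiss it.

So I couldn't conclude that yet. Both forms can reach 50% sucrose, but the oligomers stay in the supernatant after 100,000g for 30 minutes in plain buffer. I'll use that spin first and compare fibril yields by measuring each supernatant against its unspun total. Only then will the supernatants go onto gradients, for four hours at 113,000g, to separate monomer from oligomers.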